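A hasty reader of soil data might blame a small mineral carbon pool on the soil itself. Yet rinsing away the salt used to separate the minerals also removes carbon, probably by dispersing particles and dissolving organic matter. Soils lose different shares, so their comparison shifts.

Likewise, few immune cells washed from a mouse lung need not mean little damage. Long mineral fibres can injure tissue severely yet give modest counts, possibly because congested regions release cells poorly. In both cases, what a liquid carries away depends on the sample.

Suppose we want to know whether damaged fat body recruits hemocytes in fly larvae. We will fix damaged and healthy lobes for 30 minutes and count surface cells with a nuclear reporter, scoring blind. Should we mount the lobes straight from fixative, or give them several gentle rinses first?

The lobe is our mineral or lung, and hemocytes divide between it and the liquid according to their hold. You might therefore avoid rinsing, as a soil scientist should. But she wants a total, whereas we want recruited cells, and keeping every bystander could bury them.

On imaginal discs, unwashed controls can carry a high, erratic load. Three or four gentle washes can reveal recruitment, probably because recruited cells grip harder, while vigorous washing can erase it. Unequal retention is the signal. Labs' results are mixed, and for fat body this is only a suspicion.

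So rinse, but calibrate. Mount both groups and a known recruiting condition after zero to five gently rotated ten-minute washes. Look for low, consistent controls while the positive condition keeps cells, and hold that setting for fresh samples.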